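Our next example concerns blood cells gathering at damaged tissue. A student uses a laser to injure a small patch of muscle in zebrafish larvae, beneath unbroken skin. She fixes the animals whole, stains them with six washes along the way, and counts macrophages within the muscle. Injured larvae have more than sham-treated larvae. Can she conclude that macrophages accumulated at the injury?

She can. Recall when washing decides a count: cells must be exposed, like hemocytes on a dissected fly disc. There, gentle washes can remove bystanders and reveal recruits, while rough ones remove both. Labs disagree on how reliably that works, so you would check with a wash series.

Now, where are her macrophages? They are fixed inside muscle, under intact skin, where moving buffer cannot carry them off. She should keep her protocol, score equal volumes blind, and compare the groups with each larva as one observation.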